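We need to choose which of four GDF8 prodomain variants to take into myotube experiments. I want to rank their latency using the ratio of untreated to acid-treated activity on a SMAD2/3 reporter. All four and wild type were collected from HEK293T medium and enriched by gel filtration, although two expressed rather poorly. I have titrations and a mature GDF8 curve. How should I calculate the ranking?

Acidified fractions from conditioned medium can stimulate this reporter even when they contain no GDF8. That activity enlarges your denominator, so your poor expressers could look the most tightly latent merely because background makes up more of their signal. Good titrations would not expose the error.

Rebuild the ratios from antagonist-sensitive activity. Split each preparation, leaving half untreated and giving half one hour at pH 2.5 before neutralizing. Do likewise with buffer and an identically purified, volume-matched empty-vector preparation. Assay everything below saturation, both alone and with 100 nM GASP1, having shown that this suppresses comparable mature GDF8.

For each condition, interpolate first, then compute specific activity = (equivalents alone − equivalents with GASP1) × dilution factor. Divide the untreated result by the acid-treated result. Lower ratios suggest tighter latency.

Trust a ratio only if dilutions agree, activated mock permits recovery of spiked standard, and the unblocked remainder resembles that mock. Repurify any variant that is mostly background. Then test your finalists without acid on TLL2-transfected reporter cells, with mock, GASP1 and protease-free controls. Expect that protease and acid may activate to different extents.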